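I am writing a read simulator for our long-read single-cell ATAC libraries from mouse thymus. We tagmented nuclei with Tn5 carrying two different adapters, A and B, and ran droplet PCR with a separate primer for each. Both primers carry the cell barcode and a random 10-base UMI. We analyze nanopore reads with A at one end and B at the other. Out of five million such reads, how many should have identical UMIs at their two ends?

Expect about five. Matching UMIs become the majority when a single adapter makes each strand's ends complementary, probably because the strand folds back and copies its own tag. Your fragments have A and B ends, which cannot pair that way, so the usual independence calculation applies.

Draw the two UMIs separately in your simulator. With uniform bases, they match with probability 4^(−10), roughly one in a million. Add sequencing errors afterward. The two cell barcodes can correct each other, but treat the UMIs as separate labels.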